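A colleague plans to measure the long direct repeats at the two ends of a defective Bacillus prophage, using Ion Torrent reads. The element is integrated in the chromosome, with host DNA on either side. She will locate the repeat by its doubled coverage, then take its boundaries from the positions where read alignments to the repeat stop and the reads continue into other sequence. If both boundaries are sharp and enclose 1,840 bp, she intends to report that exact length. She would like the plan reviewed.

The element has chromosome on both sides, so each repeat boundary is a junction within continuous DNA, and her reads run straight across it. That makes the plan sound.

Bacillus phage repeats do cause trouble in Ion Torrent data when the task is to locate the free ends of linear virion DNA. There, the terminus is inferred from where reads physically begin or end, and even a dominant peak can lie about 75 bp inside it, shortening the calculated repeat. Here the boundary is read from the bases on either side of a junction. There is no terminal DNA to lose, and a nick or favoured breakage site would only change where some fragments start. It could not move the point at which repeat sequence gives way to unique sequence within a read.

She can proceed in the usual way:

1. Assemble the reads and locate the region of roughly double coverage where the two copies have collapsed.
2. Align the reads to that region with soft clipping allowed, so that the portions extending beyond the repeat are retained.
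3. At each boundary, sort the crossing reads by their adjoining sequence. One group continues into the host chromosome and the other into the interior of the prophage.
4. Build a consensus for each of the four junctions, and use them to lay out the left and right copies with their flanks.
5. Align the two copies and mark the first and last bases of the shared sequence.
6. Calculate the length as the last coordinate minus the first, plus one.

The coverage step finds the repeat, and the junction sequences define it to the base. With boundaries enclosing 1,840 bp, she should report a direct repeat of exactly 1,840 bp, together with the chromosomal coordinates of both copies.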